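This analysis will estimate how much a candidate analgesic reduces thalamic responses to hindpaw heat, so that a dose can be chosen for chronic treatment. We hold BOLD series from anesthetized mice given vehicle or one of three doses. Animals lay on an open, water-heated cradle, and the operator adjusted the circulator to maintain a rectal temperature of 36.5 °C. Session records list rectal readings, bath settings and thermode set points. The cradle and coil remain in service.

Each series was acquired while a small area of ventral skin took in enough heat to cover the animal's entire heat deficit. In such cradles that area can reach 44–47 °C with a normal core and a back near 35 °C. Heat nociceptors start firing around 40–42 °C, so a simple drug-versus-vehicle contrast may describe analgesia during a second, continuous noxious input. The following work will therefore precede dose selection.

1. We will calibrate thin fiber-optic probes on the bench and in the magnet, where readings can shift by several degrees.
2. As the decisive check, we will place anesthetized mice in the bore with the original cradle, coil and bath settings. At stable rectal temperature, we will measure the skin–floor interface over the pipes, at mid-trunk and at the front, along with back, scalp and air. Sites will be reported individually, since a mean conceals hot spots.
3. We will measure the temperature that the thermode delivers at the paw and compare it with the ventral readings.
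4. If contact exceeds about 39 °C, the dose estimate will be provisional. We will confirm it with mice on a grid in a chamber whose floor and shell are heated independently, with air near 36 °C. Rectal, dorsal and ventral readings must remain within about 0.5 °C of target.
5. Should reconstruction prove impossible, the report will acknowledge the possible confound. It will state that skin temperature was unmeasured and that comparable cradles give about 35 °C dorsally and ventral hot spots of 40–47 °C, with conventional designs at the upper end.

We will apply no numerical correction to BOLD amplitudes. Background heat may suppress responses through diffuse noxious inhibitory control, but this effect of cradles on fMRI is untested, and the expected temperatures themselves rest on limited evidence.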